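A lead acetate strip turns black above a culture that releases hydrogen sulfide, which is how two biovars of a cattle bacterium are told apart. Slow producers leave it unmarked at the usual three-day reading and are mislabeled, although most darken it by day five. Any test with a cutoff can record a latecomer as a negative.

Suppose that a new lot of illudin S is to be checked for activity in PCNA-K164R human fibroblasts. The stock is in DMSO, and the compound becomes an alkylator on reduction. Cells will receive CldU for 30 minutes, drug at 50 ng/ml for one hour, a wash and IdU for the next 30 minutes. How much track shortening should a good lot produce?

This check closes almost as soon as exposure ends, leaving little time for a response that has to build. The drug stands where the slow isolate did, and the IdU pulse is the reading of the strip. Replication in these cells deteriorates over hours after washout, probably because reduction and adduct formation take time. Expect only slight shortening even from a good lot, which might then be thrown away as inactive.

The remedy is again to read later, although here the wait should be limited, since by six hours collapse may be mixed with slowing. Allowing for the delayed effect takes priority over keeping the colors connected.

1. Record the undamaged baseline with 25 µM CldU, wash, and treat as planned.
2. Wash and incubate for three hours in medium without drug or label.
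3. Pulse with 250 µM IdU for 30 minutes and harvest.
4. Calculate median IdU length over median CldU length, including isolated tracks. An active lot should lower this ratio clearly, while vehicle with the same gap should stay near one.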